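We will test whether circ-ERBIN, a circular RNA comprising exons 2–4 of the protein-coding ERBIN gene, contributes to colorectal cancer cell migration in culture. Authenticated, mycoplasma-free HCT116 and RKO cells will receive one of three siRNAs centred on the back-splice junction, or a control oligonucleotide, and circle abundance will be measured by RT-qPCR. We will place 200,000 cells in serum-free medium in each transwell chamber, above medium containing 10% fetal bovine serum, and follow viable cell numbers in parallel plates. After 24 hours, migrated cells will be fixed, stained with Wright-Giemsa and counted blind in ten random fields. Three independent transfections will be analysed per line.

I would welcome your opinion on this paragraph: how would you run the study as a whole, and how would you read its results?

I start by asking what differs between knockdown and control cells besides the circle. Linear ERBIN is one candidate, since it contains both halves of the junction. But a centred siRNA matches only about ten consecutive bases at either site, and efficient Argonaute cleavage needs pairing through and beyond the guide's centre. Substantial silencing of the messenger by all three is therefore unlikely, and it is easily checked in the same RNA.

The control cancels transfection stress, but it cannot cancel each siRNA's seed-mediated effects, which can be large enough to alter migration. The three sequences must overlap heavily, yet shifting by even a base or two changes the seed and many of its targets. I would distrust a phenotype from one alone, while agreement that tracks knockdown would be much harder to explain away.

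I also wonder whether fewer migrated cells could simply mean fewer living cells. Halving the count that way would take something like a halving of viable numbers, which the parallel plates should readily reveal.

I would run the study essentially as written. About 48 hours after transfection, I would seed equal viable numbers, with parallel plates matched for timing and medium. I would measure the circle with divergent primers, confirming the product once by sequencing and RNase R resistance, and measure linear ERBIN with primers outside exons 2–4. The ten fields give one value per insert, with each transfection as the experimental unit.

If at least two siRNAs deplete the circle and reduce migration in both lines, with linear ERBIN and viability steady, I would conclude that circ-ERBIN contributes to migration in these cultures. An effect in one line supports a narrower claim. Unchanged migration despite strong knockdown argues against a substantial role in this assay, while poor knockdown is uninformative.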